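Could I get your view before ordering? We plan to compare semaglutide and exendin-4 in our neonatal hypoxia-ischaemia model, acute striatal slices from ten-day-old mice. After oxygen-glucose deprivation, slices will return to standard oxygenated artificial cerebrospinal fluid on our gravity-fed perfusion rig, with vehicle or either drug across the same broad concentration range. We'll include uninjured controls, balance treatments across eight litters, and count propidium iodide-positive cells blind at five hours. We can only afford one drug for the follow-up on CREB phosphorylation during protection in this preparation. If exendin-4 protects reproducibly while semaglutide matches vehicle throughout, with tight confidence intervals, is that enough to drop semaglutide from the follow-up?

Let's start with what could make semaglutide look inactive when exendin-4 works. Both activate the GLP-1 receptor, so the split would be somewhat surprising. We have no blood-brain barrier to cross in a slice, and differences in circulating half-life are irrelevant under perfusion. Semaglutide binds albumin strongly, but standard artificial cerebrospinal fluid contains none, so we are not losing free drug that way.

The absence of carrier protein does raise another possibility. Semaglutide is lipidated and could stick to reservoirs and tubing, or penetrate the slice more slowly, leaving the cells with less than the nominal concentration. A broad concentration range makes complete failure from adsorption less likely, though it does not exclude it. Tight confidence intervals would not settle this, because consistently poor delivery also gives a precise null. We therefore could not conclude that semaglutide is incapable of protecting the neonatal brain.

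Now we ask whether that uncertainty changes the purchase. Our follow-up concerns CREB phosphorylation during protection in this same preparation, so we need a drug that protects under these conditions. Whether semaglutide fails through delivery or pharmacology, it would give us no protection to study. Adding carrier or assaying the perfusate might explain the failure, but at best we would gain a second candidate when we can afford only one.

What remains is whether we can trust the exendin-4 result. Balancing across eight litters guards against litter differences, blind counting guards against scoring bias, and uninjured controls show how much death comes from slicing alone. Propidium iodide at five hours cannot distinguish lasting rescue from delayed death, but early protection is what an acute slice follow-up would examine anyway.

So yes, that outcome would be enough. We can order as planned and, if the results fall that way, take exendin-4 forward with little risk of having chosen the wrong drug for this experiment.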